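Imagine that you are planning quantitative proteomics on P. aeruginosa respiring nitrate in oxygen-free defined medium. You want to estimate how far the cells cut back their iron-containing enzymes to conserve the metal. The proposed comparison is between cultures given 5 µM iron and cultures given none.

**1. These cultures are anaerobic. Why does that matter?**

Anaerobically, omission nearly arrests at least one strain while barely inducing PrrF, the RNA that directs iron sparing. Protein changes could merely reflect arrest.

**2. What is the alternative?**

In that system, adding 10 µM human calprotectin heterodimer to replete medium permits growth and strongly induces PrrF.

**3. How do you choose?**

Labs' findings conflict, so measure PrrF at 8 h in triplicates of both treatments and replete controls. Analyse iron-omitted cells if they induce strongly, and calprotectin-treated cells if only they do.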